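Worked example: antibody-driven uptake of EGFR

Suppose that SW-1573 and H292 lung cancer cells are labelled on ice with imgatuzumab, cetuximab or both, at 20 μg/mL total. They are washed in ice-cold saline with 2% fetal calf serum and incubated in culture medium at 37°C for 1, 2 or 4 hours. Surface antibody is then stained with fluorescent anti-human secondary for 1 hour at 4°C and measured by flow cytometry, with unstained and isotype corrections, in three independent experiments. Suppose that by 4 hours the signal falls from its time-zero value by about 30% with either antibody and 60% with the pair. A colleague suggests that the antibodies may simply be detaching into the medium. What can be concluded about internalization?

I start with what the secondary sees, which is accessible human IgG on the surface, so detachment and uptake would both lower the signal. Washing removes free antibody and warming speeds dissociation, making the suggestion reasonable. But these are high-affinity, bivalent antibodies on EGFR-bearing cells, where a released arm usually rebinds before its partner lets go. Losing 60% in four hours would require a surface half-life of about three hours, against roughly eight for either antibody alone. The two bind distinct epitopes and can cross-link receptors, which should make them harder to lose into the medium and easier to internalize. Detachment could contribute to the 30%, but it predicts the wrong direction for the pair.

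Next I consider the other ingredients. Ice halts endocytosis reversibly, and staining at 4°C keeps the secondary from driving uptake through its own cross-linking. Calf serum brings a little bovine IgG, but any cross-reaction would also affect time zero and the isotype control. Serum in the medium supplies little EGFR ligand to displace bound antibody. Halving each antibody to 10 μg/mL still gives roughly 70 nM, comfortably saturating, and each condition has its own baseline.

Could clustering hide antibody from the secondary? It would have to conceal over 40% of the otherwise remaining signal to turn a 30% loss into 60%. That seems unlikely with protruding Fc regions and an hour of staining, particularly as some cross-linking is already present at time zero.

I would conclude that the antibody-bound EGFR is most likely being internalized, and that the pair produces about twice the net surface clearance by four hours. The percentages are not exact uptake rates, since recycling returns some antibody and a little may detach, and they do not establish degradation. An acid strip with directly labelled antibody would confirm the intracellular pool, but I would not expect it to overturn this reading.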